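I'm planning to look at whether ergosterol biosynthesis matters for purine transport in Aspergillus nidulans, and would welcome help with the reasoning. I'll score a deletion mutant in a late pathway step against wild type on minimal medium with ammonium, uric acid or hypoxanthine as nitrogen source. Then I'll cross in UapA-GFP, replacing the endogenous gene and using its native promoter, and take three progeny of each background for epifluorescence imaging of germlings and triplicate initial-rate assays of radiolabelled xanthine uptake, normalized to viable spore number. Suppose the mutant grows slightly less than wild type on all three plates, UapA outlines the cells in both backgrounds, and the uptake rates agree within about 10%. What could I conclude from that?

Let's start with what each comparison tells us. Ammonium needs no purine transporter, so a similar slight deficit on all three plates points to a general growth cost. Uric acid mainly reports on UapA and UapC, and hypoxanthine on AzgA. Plates can hide a partial loss of transport, but our initial rates give a more sensitive check for xanthine uptake.

Could the GFP tag mislead us by impairing UapA or burdening the mutant? We scored growth before crossing it in, so it cannot affect the plates. In the other assays both backgrounds carry the same fusion at native expression. To conceal a real defect, the tag would have to offset it almost exactly or leave UapA contributing little uptake. With properly localized protein, and untagged growth telling the same story, that is unlikely.

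We should also ask what the deletion removes. A late block generally leaves the membrane supplied with closely related sterols, which may support a transporter perfectly well. That is likely enough to limit how broadly we word the result.

So we can conclude that this late step is not needed for UapA to reach the plasma membrane or for near-normal xanthine uptake under our conditions, and that uric acid and hypoxanthine use show no specific defect. The slightly poorer growth is best read as a general fitness cost. We have not shown that sterols as a whole are dispensable, which would require depleting them at an earlier step.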